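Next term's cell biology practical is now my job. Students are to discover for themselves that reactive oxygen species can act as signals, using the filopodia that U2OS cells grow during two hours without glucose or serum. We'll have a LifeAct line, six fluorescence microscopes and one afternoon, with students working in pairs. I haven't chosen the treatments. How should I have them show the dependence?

My instinct is to hand out an antioxidant and let them watch the response vanish. But that word covers many different reactions, and I'd be aiming it at a chain of molecules, each made from the one before. Speeding up one link depletes what lies upstream and supplies what lies downstream. The outcome depends on where the signal sits.

In these cells the chain probably runs from superoxide, released outside, to H₂O₂, which can enter, and finally to water. Propyl gallate, a cheap and tempting choice, probably speeds the first link by imitating superoxide dismutase. The class would see no inhibition and go home believing the opposite of what I meant to teach.

Since 20 µM propyl gallate gives starved U2OS cells more filopodia, it can't be my blocker. Catalase speeds the second link, so I'll use that. Each pair gets four dishes for the two hours: fed, fed with 0.2 mM H₂O₂, starved, and starved with 60 µg/mL catalase. They should find that peroxide brings on filopodia without starvation, and that destroying it outside the cells strongly reduces the starvation response.

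Propyl gallate can be a shared puzzle. I'll prepare it in fed cells, starved cells and starved cells with catalase, matching the ethanol in their controls, and have the students check that the extra filopodia appear only on starvation and are lost with catalase.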